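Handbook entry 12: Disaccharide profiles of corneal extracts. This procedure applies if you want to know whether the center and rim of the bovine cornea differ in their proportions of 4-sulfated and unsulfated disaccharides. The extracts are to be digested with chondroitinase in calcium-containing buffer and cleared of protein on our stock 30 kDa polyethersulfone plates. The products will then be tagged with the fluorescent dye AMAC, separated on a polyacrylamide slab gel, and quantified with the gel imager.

1. Stop the digests at 95 °C for 10 minutes. Heat denatures the enzyme, which is all this assay needs. EDTA is added when calcium-containing digests go onto an amide LC column, because informal bench experience shows that separation otherwise deteriorates relatively quickly. These samples go onto a gel, so there is no column for calcium to harm and no LC metal to bind the sugars.

2. Centrifuge, then pass the supernatants through the stock polyethersulfone plate to remove protein. Such plates shed PEG-like polymers into water/acetonitrile, which matters in mass spectrometry because PEG can suppress electrospray. A fluorescence image involves no ionization.

3. Dry the filtrates and label them with AMAC by the usual reductive amination. Each disaccharide takes one tag at its reducing end, so fluorescence reflects molar amount.

4. Run the samples beside labeled disaccharide standards, whose positions identify the bands.

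5. Image the gel and divide each band's intensity by the total disaccharide intensity in its lane, which cancels loading differences. Compare these fractions between center and rim.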